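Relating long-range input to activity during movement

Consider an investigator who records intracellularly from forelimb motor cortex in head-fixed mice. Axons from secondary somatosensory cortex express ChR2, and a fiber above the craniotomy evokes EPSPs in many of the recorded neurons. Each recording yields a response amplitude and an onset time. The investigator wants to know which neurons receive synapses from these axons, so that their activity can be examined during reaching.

In the living cortex, monosynaptic EPSPs evoked by intense light persist when action potentials are blocked, whereas polysynaptic EPSPs do not. Tetrodotoxin (TTX) alone therefore distinguishes them. Slices generally need 4-aminopyridine to restore release, but importing that practice exposes the animal to an unnecessary convulsant. The reason for the difference is unsettled.

Calibration takes about 15 neurons per pathway. Each is stimulated with 2 ms pulses of about 20 mW in a 400 µm spot, before and after topical application of 1 mM TTX. The high concentration guards against continued firing at depth, and blockade is verified by current injection. Neurons with persisting EPSPs are classed as connected. Glutamate antagonists confirm that the response is synaptic, and histology excludes local opsin-expressing somata.

The baseline latency that best divides the classes, usually about 5 ms, then identifies connected neurons in behaving animals without drugs. This requires unchanged illumination and little overlap between classes. Few pathways have been characterized, and weak inputs may be overlooked, so calibration should be repeated for deeper targets, dimmer light or lower expression.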